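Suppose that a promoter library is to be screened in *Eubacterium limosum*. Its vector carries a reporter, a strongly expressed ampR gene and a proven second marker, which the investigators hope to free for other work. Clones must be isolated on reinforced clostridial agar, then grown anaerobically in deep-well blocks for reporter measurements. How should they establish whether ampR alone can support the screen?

The task calls for a judgement on a gene in a host where its working conditions cannot be taken for granted. The tempting shortcut is to plate on the drug for which the gene is named and accept the answer. But that answer covers only one drug in one medium, and neither success nor dosage need transfer to another.

Here the shortcut would disqualify ampR, which gives no resistance on ampicillin agar in this species. It nonetheless protects up to about 5 µg/ml in ampicillin broth, and selects on carbenicillin agar at about 15–25 µg/ml. These are approximate observations from one strain, and their cause is unknown.

The investigators should therefore examine both drugs and both media before ruling the marker out. Using cells maintained through the second marker, they titrate each drug at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with a control on the other half of every plate. Close spacing matters because threefold steps can miss the entire window. They repeat the series in broth to choose a separate condition for the deep-well blocks, in each case seeking a dose that fully inhibits the control and supports marked cells. Because dense spots can exaggerate resistance, they then plate a small fresh transformation, beginning with 20–25 µg/ml carbenicillin. The library is committed only if the colonies carry the vector and a no-DNA control stays blank.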